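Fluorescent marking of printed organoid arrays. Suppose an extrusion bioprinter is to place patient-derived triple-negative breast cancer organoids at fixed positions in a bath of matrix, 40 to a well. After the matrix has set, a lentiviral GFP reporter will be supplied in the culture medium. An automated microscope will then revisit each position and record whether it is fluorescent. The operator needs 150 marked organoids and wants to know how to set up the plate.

The choice of bath largely determines the yield. Set Matrigel keeps the vector from reaching these organoids, and almost none become fluorescent, however accurately they were placed. In an equal mixture of Matrigel and 0.5 wt% alginate microgels, about nine in ten do. The microgels may ease diffusion, although the reason for the gain is unsettled.

Prepare the bath and label the array as follows.

1. Make up 0.5 wt% alginate containing 0.1 wt% calcium carbonate. Add pure acetic acid dropwise at 1:500, and stir overnight at 1,000 rpm.
2. Blend the gel for 60 seconds, pass it through a 100 µm strainer, and centrifuge at 20,000g for 20 minutes.
3. Neutralize the pellet overnight in medium with 2 mM NaOH. Transfer it to medium buffered with HEPES and bicarbonate for a second night, then centrifuge again.
4. Combine the packed slurry 1:1 with Matrigel at 4 °C. Do not enrich the alginate to stiffen the bath, since 1 wt% microgels or a 2:1 slurry ratio makes crypts shorter and wider in mouse intestinal organoids.
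5. Print close to the surface that will meet the medium, because deep placement stalls growth in intestinal organoids. Set the bath at 37 °C for 5–10 minutes.
6. Add the vector in medium overnight, titrating the dose and keeping a vector-free well to define background.
7. Once GFP has developed, divide the number of fluorescent organoids by the total. A positive organoid can still contain unlabeled cells, so score individual cells if the application requires even marking.

The number of wells is the target count divided by the product of organoids per well and positive fraction. With a starting fraction of 0.8–0.9, the cautious estimate is 150/(40 × 0.8), or about 4.7. Print five wells in the composite for the working dose, in addition to the titration and background wells.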